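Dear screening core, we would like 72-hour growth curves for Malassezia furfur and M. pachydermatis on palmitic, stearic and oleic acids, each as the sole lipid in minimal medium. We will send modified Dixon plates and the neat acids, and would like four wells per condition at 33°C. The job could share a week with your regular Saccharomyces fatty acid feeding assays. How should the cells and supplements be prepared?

Thank you for the request. Sharing a week makes it tempting to share stocks, but those stocks contain an emulsifier selected for another yeast. An ingredient that goes unnoticed in one species can decide whether a second grows at all, and the resulting blank curve looks exactly like an inability to use the food.

Our Saccharomyces stocks are made in Brij-58. Once depleted of lipid, neither of your species grows in that detergent, even with 1 mM oleic or palmitic acid, so we would be sending you false negatives. Why this happens has not been established. You may see slight growth described in older Brij protocols, but lipid brought along from rich medium or Tween may account for it.

We will make separate stocks in Tergitol NP-40, which allows efficient growth on those two acids and gives none by itself. Each acid will be warmed into 10% Tergitol at 10 mM and filtered, and the saturated stocks rewarmed before use.

Please allow three extra days for starvation. We will suspend colonies in plain water and shake about 5 million cells per ml at 33°C in minimal medium without lipid or detergent. Cells and stocks will each be diluted tenfold into 150 µl wells. As your strains are new to us, we will first compare both detergents with and without palmitic acid, and then run your curves in 1% Tergitol once it passes.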